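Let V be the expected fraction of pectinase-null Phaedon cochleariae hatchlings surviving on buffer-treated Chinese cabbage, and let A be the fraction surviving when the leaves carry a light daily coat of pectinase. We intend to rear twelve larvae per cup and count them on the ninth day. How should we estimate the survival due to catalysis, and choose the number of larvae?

Fed enzyme supplies both protein and activity, and protein alone partly rescues these larvae. Call the protein gain P and the further catalytic gain C. Then A = V + P + C, so A − V overstates C by P.

An equal mass of fully inactivated enzyme gives B = V + P, hence C = A − B. Mass-matched albumin gives survival U, and U − V checks P with an unrelated protein.

Required numbers scale roughly as 1/gap², so P = C demands about four times the larvae that A − V suggests. Pilot albumin against buffer, then run all four treatments, sized for the smallest gap that matters.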